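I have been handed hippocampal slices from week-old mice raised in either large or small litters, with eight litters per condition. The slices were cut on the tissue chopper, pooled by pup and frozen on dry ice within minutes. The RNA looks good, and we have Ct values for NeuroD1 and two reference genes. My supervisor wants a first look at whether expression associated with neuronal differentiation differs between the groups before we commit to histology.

Is there any reason to distrust NeuroD1 here? It misleads in slices kept in culture, where the bulk transcript can hold steady for two weeks while granule cell production drops by about nine tenths. For untreated cultures I would use DCX and Hes5.

These slices went straight from the chopper to dry ice. Their RNA reflects the living pup, where NeuroD1 does mark differentiating progenitors, so I can analyze the plate we already have.

I will check that both reference genes are steady across groups, then subtract their mean Ct from the NeuroD1 Ct to get each pup's ΔCt. Littermates are not independent, so I will average within litters and compare the two sets of eight values on the ΔCt scale. The fold difference is 2^−(mean large-litter ΔCt − mean small-litter ΔCt), which I will give with its confidence interval.

I will report this as relative NeuroD1 expression. That answers the first question, and the histology can tell us about cell numbers.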